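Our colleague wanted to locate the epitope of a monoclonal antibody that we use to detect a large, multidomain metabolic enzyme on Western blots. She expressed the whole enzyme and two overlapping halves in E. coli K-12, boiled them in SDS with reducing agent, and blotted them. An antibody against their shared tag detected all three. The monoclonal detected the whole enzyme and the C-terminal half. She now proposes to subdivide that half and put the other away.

Her proposal is sound. Setting aside a negative fragment is risky when the fragment could contain the epitope without displaying it. That concern arises with folded glycoprotein constructs, particularly when the antibody recognizes a sugar. A large piece can then be negative while a domain inside it binds well, possibly because the boundaries alter exposure or glycan processing. Such work calls for testing every domain and confirming any candidate glycan in the whole protein.

Here the proteins came from E. coli K-12, which does not add N-linked glycans, and they were unfolded before probing. The antibody is therefore reading a stretch of polypeptide, and both halves had a fair chance to present it. The tag signal also shows that the negative half reached the membrane.

She should make three or four overlapping pieces of the C-terminal half and blot them beside the whole enzyme, keeping the tag control. Overlapping peptides can then narrow down whichever piece reacts. There is no reason to clone domains from the negative half or to make glycosylation mutants.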